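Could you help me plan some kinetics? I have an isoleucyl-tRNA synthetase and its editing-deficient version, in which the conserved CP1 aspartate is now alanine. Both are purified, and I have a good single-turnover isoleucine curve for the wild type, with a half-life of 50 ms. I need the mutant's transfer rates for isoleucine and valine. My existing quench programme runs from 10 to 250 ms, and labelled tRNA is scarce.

A quick rerun of that programme could miss the plateau and give you an unreliable rate. The substitution can slow synthesis even from the distant editing domain, and a fivefold slower mutant would be only half finished at 250 ms. Normal transfer in the *E. coli* mutant guarantees nothing for other orthologues.

1. Budget for a half-life between 50 and 250 ms. If yours is a eukaryote-like bacterial enzyme, start at 150 ms. That figure leans on a single orthologue, so run a pilot.
2. Combine preformed enzyme-bound adenylate with limiting labelled tRNA, stopping reactions at 150 ms and 2 s.
3. Take the blank-subtracted early-to-late ratio as f, and compute k = −ln(1 − f)/(0.15 s).
4. Put five points at doubling intervals, beginning at a quarter of the mutant half-life, 0.693/k.
5. Fit a rising exponential with an offset. Accept k once the curve flattens and twice the enzyme gives the same value.
6. Do this for both amino acids and compare them within the mutant, so that slowing by the mutation is not counted as discrimination.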